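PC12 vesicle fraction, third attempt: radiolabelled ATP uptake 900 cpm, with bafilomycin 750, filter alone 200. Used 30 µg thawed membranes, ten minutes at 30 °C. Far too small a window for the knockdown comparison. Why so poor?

Most likely you have too few sealed, energised granules. PC12 fractions contain far fewer than adrenal preparations, and thawing makes matters worse. Only 150 of your 700 cpm above the filter blank is bafilomycin-sensitive, so background needs attention too.

1. Freezing may have made the vesicles leaky. Homogenise gently in buffered 0.3 M sucrose and assay the same day.

2. Contaminating mitochondria take up ATP regardless of bafilomycin. Try 10 µM carboxyatractyloside, and enrich the granules on a density gradient if background falls. Simply adding more crude membrane raises both signal and background.

3. The assay mix may provide too little membrane potential or inhibit transport. Start with 4 to 10 mM chloride and 1 to 2 mM MgATP with creatine phosphate and creatine kinase, adding enough tracer to preserve specific activity. Avoid high chloride, sulfate, phosphate and regeneration with phosphoenolpyruvate, which all inhibit uptake in bovine granule vesicles and may do so in yours. The best chloride level can rise with ATP, so titrate it once ATP is fixed.

4. Binding or incomplete inhibition may inflate the blank. Preincubate with 100 nM bafilomycin for ten minutes, and wash filters quickly with ice-cold isotonic buffer.

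Next time, split one prep into fresh and freeze-thawed halves and test each with bafilomycin, carboxyatractyloside, both and neither. Include an ice-cold blank for binding, and check acridine orange quenching first, since vesicles that cannot acidify aren't worth the tracer.

I'd want total uptake at least twice the bafilomycin value before comparing knockdowns. Failing that, measure depolarisation-evoked ATP release from intact cells by luciferase, with dopamine release as a control for secretion.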